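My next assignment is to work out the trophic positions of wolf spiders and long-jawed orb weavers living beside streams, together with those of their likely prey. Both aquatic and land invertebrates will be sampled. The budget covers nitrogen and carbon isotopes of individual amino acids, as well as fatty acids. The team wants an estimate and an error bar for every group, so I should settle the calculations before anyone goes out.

Most people would start by running everything through TP = 1 + (Δ − β) / 7.64, where Δ is glutamic acid δ15N minus phenylalanine δ15N and β is that difference in producers. This treats every feeding step alike. Yet both of my spider groups appear to add much less than 7.64‰, possibly because of external digestion, guanine accumulation or protein-rich food. I would probably place them about three quarters of a level too low, so their own term is the most important part of my plan.

First, I'll calculate Δ for every sample, keeping its measurement error.

Second, I need f, the fraction of dietary protein that comes from algae as opposed to C3 plants, for spiders and prey alike. I'll confirm that the aquatic prey depend on algae, then combine essential amino acid δ13C with the fatty acids. Missing f by 0.1 costs about 0.15 of a level.

Third, I'll set β = 3.4f − 8.4(1 − f). I won't tune it to make the prey land on level 2. Common bank detritivores and some supposed herbivores score half to one level above that, and tuning would wipe out the difference.

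Fourth, I'll apply the ordinary equation to prey such as grazing mayflies. For the spiders, assuming a single spider step in the chain, I'll use:

TP = 2 + (Δ − β − 1.89) / 7.64

This removes their own contribution, taken for now as 1.89‰, and counts it as one full level. I expect spiders in litter-based chains to score about a level above those in algal chains whichever equation is used, so that pattern won't signal a mistake.

Finally, I'll recalculate many times with random draws of f, the measurements and the constants. The standard deviations will be 1.39‰ for the spider step, 0.6‰ for ordinary steps, 0.9‰ for algal β and 1.6‰ for plant β. The team will get the resulting means and intervals, with all the spiders calculated by the second equation.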